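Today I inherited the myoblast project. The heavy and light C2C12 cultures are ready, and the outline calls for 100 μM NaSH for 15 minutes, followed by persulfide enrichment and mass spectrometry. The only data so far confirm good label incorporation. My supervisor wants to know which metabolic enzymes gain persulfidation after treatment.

I first need to know whether this pulse does anything measurable. Sulfide cannot directly persulfidate reduced thiols, so fifteen minutes might leave the sites flat even if polysulfide or prolonged slow release would raise most. Reports conflict, though, for untested reasons: other cells can gain total signal after 1 to 24 hours with sulfide salts.

I will therefore pilot vehicle, NaSH, and Na₂S₄ (200 μM, 30 minutes) in our assay. If NaSH responds, I proceed. If only polysulfide responds, I vary sulfide dose and time. If neither responds, I troubleshoot the workflow.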